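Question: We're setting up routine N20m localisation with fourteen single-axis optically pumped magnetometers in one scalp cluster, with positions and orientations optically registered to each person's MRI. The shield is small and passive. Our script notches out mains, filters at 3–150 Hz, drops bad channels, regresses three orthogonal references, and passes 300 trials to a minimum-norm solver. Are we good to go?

Best answer: Most people would ask whether you know where the sensors sit, but your registration covers that. I'd look at what your cleaning lets through, namely the noise that most resembles your signal. Such noise often gets left in because removing it takes signal too, yet the trade is a good one whenever noise loses the bigger share.

For you, that means spatially uniform fields that the references don't fully capture. Leaving them can cost over half your achievable source signal-to-noise ratio (SNR) and pull the maximum behind its real generator, although that estimate rests on one system.

Put first-order homogeneous field correction straight after the regression. Your sensor peaks may fall by half, but that doesn't tell you whether it worked, because SNR and localisation can improve at the same time. Build M = I − N pinv(N) from the matrix N of unit orientations, multiply data and lead field by it, and whiten at rank eleven if all fourteen channels survive.

Have the script produce both versions from the same trials, and calculate |peak mean − baseline mean| / baseline standard deviation at sensor and source levels. Make the correction permanent if it wins across participants and the maximum sits close to the central sulcus.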